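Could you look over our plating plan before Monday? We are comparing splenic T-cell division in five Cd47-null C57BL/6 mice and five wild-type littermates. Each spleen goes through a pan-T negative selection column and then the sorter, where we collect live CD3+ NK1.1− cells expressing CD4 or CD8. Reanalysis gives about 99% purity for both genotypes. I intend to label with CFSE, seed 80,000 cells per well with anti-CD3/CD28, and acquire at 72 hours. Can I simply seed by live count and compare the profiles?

Yes, seed by live count. The time to worry with this genotype is when the column product goes straight into culture. Cocktails that remove NK cells through CD49b, CD11b and B220 miss immature NK cells, which are more plentiful in CD47-deficient spleens and divide alongside stimulated T cells. Your sort requires CD3 plus CD4 or CD8 and excludes NK1.1, so those cells are already gone. Your reanalysis confirms that equal counts will deliver equal numbers of T cells.

Label all samples at the same cell density and CFSE concentration, then count after the final wash and plate 80,000 live cells per well. Process knockouts and littermates side by side. Give each mouse an unstimulated, labeled well to locate the undivided peak.

At 72 hours, gate live singlets and compare CFSE dilution, reporting CD4 and CD8 cells separately as you ordinarily would. Average replicate wells so that each mouse contributes one value per subset. You need no further depletion or seeding correction.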